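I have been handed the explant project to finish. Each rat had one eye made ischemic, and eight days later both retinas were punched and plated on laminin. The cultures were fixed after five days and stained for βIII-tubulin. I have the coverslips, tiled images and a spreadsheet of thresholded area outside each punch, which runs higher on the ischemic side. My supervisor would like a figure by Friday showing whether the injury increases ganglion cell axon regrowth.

What catches my eye is that βIII-tubulin is the only marker, and only one side was ischemic. Ischemia sends more Müller cells and astrocytes onto the coverslip, and some carry that same protein. The spreadsheet could look like this without a single extra axon.

I need to add GFAP and a nuclear stain, then reimage each full perimeter. With filenames coded, I'll count fine, unbroken tubulin fibers that lack GFAP where they cross 200 µm from the tissue. Shape won't settle it, as long glial processes can pass for neurites. Nor can I simply mask GFAP, because axons ride on glia. Those spots need confocal sections. I'll average about six attached punches per retina and pair eyes within rats.

I'll also divide the original signal into axonal, glial and ambiguous portions. If the axonal advantage survives with and without the ambiguous portion, and the crossings agree, I can claim more regrowth in culture.

Should restaining fail, Friday's figure gets provisional counts of clearly traceable fibers, with the area increase attributed to axons, glia or both.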